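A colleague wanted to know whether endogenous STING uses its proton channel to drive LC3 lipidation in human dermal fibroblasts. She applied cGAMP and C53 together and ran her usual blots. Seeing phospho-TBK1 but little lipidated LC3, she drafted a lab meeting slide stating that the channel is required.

The slide claims too much. Co-treatment can arrest STING in puncta short of the Golgi, removing lipidation while TBK1 stays active, whatever the channel contributes. She should locate peak STING overlap with Golgin97, usually 30–60 minutes after cGAMP in fibroblasts, and introduce C53 then, before LC3 puncta develop. Her two-hour blot will support channel dependence only if lipidation still falls and confocal imaging shows passage into and out of the Golgi. Not every lab sees the arrest, so she should also image her original condition.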